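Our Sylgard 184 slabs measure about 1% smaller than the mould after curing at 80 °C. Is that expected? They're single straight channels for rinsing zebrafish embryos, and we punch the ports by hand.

Yes, about 1% is normal for Sylgard 184 cured at 80 °C. The PDMS sets at oven temperature, then contracts more than the mould as it cools.

For rinsing embryos it won't matter. A 1 mm channel loses only about 10 µm, and hand-punched ports have no fixed spacing to match, so carry on using the slabs as they are.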